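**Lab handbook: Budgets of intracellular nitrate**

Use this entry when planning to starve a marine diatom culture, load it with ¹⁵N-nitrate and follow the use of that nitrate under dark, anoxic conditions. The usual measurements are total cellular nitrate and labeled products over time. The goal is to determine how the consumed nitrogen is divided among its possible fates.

Labeled products form as cells draw on a mixed pool, so they carry about that pool's isotope fraction. In Skeletonema marinoi in Baltic seawater media, the pool can be only about half labeled after starvation and reloading. Counting ¹⁵N alone then creates a false deficit. For other species or media, treat labeling as unknown until measured.

1. Wash loaded cells in nitrate-free NaCl solution of matching salinity, because external tracer would inflate the apparent enrichment.
2. Immediately centrifuge three samples and freeze the pellets at -20°C to preserve the starting store.
3. Measure total nitrate by NOx analyzer and ¹⁵N-nitrate by cadmium/sulfamic acid assay. Both are needed because the analyzer cannot distinguish isotopes.
4. Calculate f = ¹⁵N-nitrate/total nitrate for every loading, since the tracer's purity does not tell you this value.
5. Track store and products in triplicate, confirming that the store does not refill, because the calculation takes f as constant.
6. Divide each product's ¹⁵N by f to include its unlabeled share. Subtract the sum from total nitrate lost, and record only that difference as unexplained.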